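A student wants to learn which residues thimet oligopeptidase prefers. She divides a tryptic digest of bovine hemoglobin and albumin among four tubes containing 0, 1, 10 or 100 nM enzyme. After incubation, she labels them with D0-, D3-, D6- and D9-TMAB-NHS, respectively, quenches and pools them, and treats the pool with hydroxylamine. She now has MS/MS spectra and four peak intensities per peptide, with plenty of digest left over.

**1. Why can she not count every diminished peak as a substrate?**

Her four tags are separate preparations, and each may carry impurities that iodinate Tyr and His or cyanylate Cys. Modified molecules move to another mass, shrinking the peak she measures. If f is the fraction diverted, then:

Observed ratio = true ratio × (1 − f_enzyme) / (1 − f_control).

Loss caused by D9 would resemble cleavage, while loss caused by D0 would conceal it or suggest a product. Hydroxylamine strips tag esters from Tyr but leaves iodine attached, and normalization cannot repair losses confined to certain residues.

**2. How should she get from spectra to substrates?**

She should search with TMAB on N-termini and Lys, permitting nontryptic C-termini. Her variable modifications should be Met oxidation, Tyr/His monoiodination (+125.897 Da) and diiodination (+251.793 Da), and Cys cyanylation (+24.995 Da). An acceptable match has one tag per free amine, a plausible charge, and most major fragments assigned to b or y ions.

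The decisive step is to **remove every peptide containing Cys, Tyr or His, including its unmodified form**, however it behaves. That form is the depleted one, and its side products may go undetected.

For the rest, cleavage equals 1 − enzyme intensity / control intensity. At 100 nM, at least 60% marks a good substrate and 20–60% a weak one, provided the lower doses fit the trend. Rising products are analyzed separately.

**3. What should she verify and report?**

Not every batch is necessarily affected. She should repeat with tags reassigned, since cleavage tracks dose and artifacts track the tag. She should also label identical untreated aliquots with all four reagents and compare ratio scatter between removed and retained peptides. Only equal channels with negligible side products justify relaxing the exclusion. Otherwise, she may lose about half the library and must report Cys, Tyr and His preferences as untested. Synthetic substrates could fill that gap.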